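Anyone assaying a succinate transporter would assume that the reducing agent just keeps the protein healthy. Yet I read that millimolar TCEP can stop transport altogether, probably because its carboxylates resemble the substrate's and it is thousands of times more plentiful, though acidification may contribute. My takeaway is that a poor competitor can win on numbers.

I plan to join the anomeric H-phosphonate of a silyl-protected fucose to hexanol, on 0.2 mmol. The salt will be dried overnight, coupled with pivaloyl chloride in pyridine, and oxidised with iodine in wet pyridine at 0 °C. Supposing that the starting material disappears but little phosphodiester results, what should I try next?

My instinct would be more activator, but that leaves the most plentiful substance in the flask unexamined. At solvent concentration, even modest reactivity can outrun the intended partner. Pyridine outnumbers my hexanol as TCEP does succinate, although here the competitor would consume the material. With silylated deoxypentoses, it can displace the activated anomeric phosphorus group, giving an N-glycosyl pyridinium salt. For my fucose that is only a suspicion, but I could be mistaking destruction for poor activation.

So I would look for that cation by mass spectrometry before work-up, then repeat in hindered 2,6-lutidine, with five equivalents of hexanol and 4.5 of pivaloyl chloride. I would allow about a day, following by ³¹P NMR, and oxidise with iodine in 50:1 lutidine/water, since either stage could cause displacement. The pentose yield of about 40% is my provisional target.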